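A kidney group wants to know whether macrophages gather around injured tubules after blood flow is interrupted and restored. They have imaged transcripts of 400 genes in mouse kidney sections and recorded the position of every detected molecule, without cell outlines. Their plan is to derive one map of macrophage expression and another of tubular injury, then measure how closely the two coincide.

First choose a bin width at which the extracted signals contain several genes each, or the comparison may merely overlay two individual transcripts.

To see why, let a bin contain an amount N of one cell type, giving a marker a Poisson count with mean rN. Its variance is r²Var(N) + rE(N). Only the first term is shared with fellow markers. With tiny cell fragments, the unshared term can dominate, which probably explains why independent component analysis then treats genes as separate sources. Contributions from different cells add, so larger, mixed bins can still be unmixed.

Therefore, bin at 10, 20, 30, 40, 60 and 90 µm, requiring five transcripts per bin. Run sctransform and 100-component FastICA, orient each component's extreme weight positively, and retain those with kurtosis above 3. Within each, count genes with |loading − mean|/SD ≥ 3. Plot the fractions having one such gene and at most three, and choose a width safely above their steep rise that still resolves injured patches. Expect roughly 40 µm, although kidney needs its own check. Confirm coherent markers in both components before comparing their maps.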